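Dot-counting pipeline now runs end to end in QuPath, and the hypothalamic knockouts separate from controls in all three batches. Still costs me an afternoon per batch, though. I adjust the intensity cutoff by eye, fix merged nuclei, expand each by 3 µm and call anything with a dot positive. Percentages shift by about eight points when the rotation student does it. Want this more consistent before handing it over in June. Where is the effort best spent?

Put the effort into replacing the by-eye cutoff and the one-dot rule. Together they probably explain most of the eight points, because a small threshold change adds faint specks and each speck can flip a cell.

1. Find where you disagree. Both analyze the same five images using shared region outlines and cell detections. If the gap persists, it's the cutoff. If it closes, look at outlining and nuclear edits.

2. Set the cutoff by rule. With acquisition settings fixed, use the lowest threshold that gives under about one dot per ten cells on each batch's negative-control probe slide. Confirm that it retains clear dots in control animals, then apply it to the whole batch.

3. Require more than one dot. Three is a reasonable start, adjusted so that only about 1% of negative-control cells pass. Check that the genotype difference holds at two and five, and report dots per cell too, estimating clusters from the median single-dot area. For a sparse transcript, make that the main readout.

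4. Stop fixing nuclei by hand, which is probably where your afternoon goes. Try QuPath's StarDist extension on DAPI, starting at 0.5 µm per pixel and a probability threshold of 0.5. Cellpose is a good alternative if crowded regions still merge. A few percent of errors is tolerable if similar across genotypes.

5. Keep the 3 µm expansion and script everything from detection to export. That leaves only region outlining, done blind to genotype against a page of atlas landmarks and example images.

Before June, rerun all three batches, then have the student process one independently from your written instructions. Agreement within two or three points per animal is a sensible target. Save that batch with its expected output, the model file and the QuPath version, so the next person has a test to pass before touching new data.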